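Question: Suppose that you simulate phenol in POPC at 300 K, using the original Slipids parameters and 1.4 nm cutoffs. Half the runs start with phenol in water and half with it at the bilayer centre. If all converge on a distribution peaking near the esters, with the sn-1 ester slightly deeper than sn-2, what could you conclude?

Model answer: Trapping near the starting position is excluded by the agreement between opposite starts.

Depth is being judged against groups attached to the backbone, and such markers can be displaced when a model's backbone is refitted. That probably explains why the 2020 Slipids update, despite better glycerol order and an unchanged area, has poorer sn-1 order and esters at equal depth.

For that problem to arise, the refitted parameters must be in use. These runs use the original set, which reproduces sn-1 order well and gives the ester offset expected on structural grounds. The profile can be read in the ordinary way: the simulation predicts that phenol resides mainly at the level of the esters.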